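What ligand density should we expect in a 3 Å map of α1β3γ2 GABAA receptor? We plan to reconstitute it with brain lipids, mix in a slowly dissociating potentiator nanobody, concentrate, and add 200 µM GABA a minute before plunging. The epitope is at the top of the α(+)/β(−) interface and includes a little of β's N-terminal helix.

Your protein is pushed towards its occupied conformation while it is still unoccupied. If that conformation encloses the binding site, the push can block entry, even when it comes from far away.

Here the small helix contact probably tilts that β subunit and lowers loop C on its opposite face. I would predict strong GABA density at the untouched β subunit and little or none at the touched one, so assuming saturation could overcount by a whole site. Entry rates are unmeasured, so this needs testing.

A potentiator given first can apparently leave a distant pocket closed but empty. To fill both, incubate with GABA before the nanobody, and note the times. Whichever order you use, refine without symmetry, set the contour on the untouched site, and judge the other at that level, checking that its side chains are equally clear. Don't copy GABA in from a template.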